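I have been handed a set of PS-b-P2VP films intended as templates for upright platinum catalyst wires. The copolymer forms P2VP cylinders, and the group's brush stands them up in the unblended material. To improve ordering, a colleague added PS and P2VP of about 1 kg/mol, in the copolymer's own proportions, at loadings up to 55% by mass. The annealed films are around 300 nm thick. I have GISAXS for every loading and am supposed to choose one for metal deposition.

I am tempted to pick the sharpest pattern, but the brush was only qualified for neat copolymer. In PS-b-PMMA, heavy loading with such short chains can reverse the expected orientation. On roughly 70% styrene, cylinders tend to lie down and lamellae mostly stand, even at this thickness. The likely cause is that chain ends draw short chains to the substrate. That could operate here too, but the mechanism is inferred and I cannot assume it transfers to P2VP.

I will start with total PS, (1 − h)f + hs, where h is homopolymer mass fraction and f and s are the PS fractions of copolymer and additive. Since s equals f, composition stays constant, and cylinders remain my working guess.

Next comes loading. Short chains can improve order and eventually destroy it. The PS-b-PMMA optimum of about 0.5–0.6 may not apply, so I will watch where these peaks sharpen and broaden.

Then I need to ask what each orientation keeps from the wall. Upright cylinders admit both homopolymers. Flat ones could cover the brush with PS and exclude the scarcer P2VP homopolymer. Whether this brush rewards that enough is unknown, so the actual blends must decide.

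I will follow the primary peak q* from the neat film upward. If the dominant in-plane peak moves to about (√3/2)q*, I will suspect horizontal cylinders. That alone raises 2π/q by about 15%, which I could easily mislabel as swelling. A ring would mean randomly oriented material. Only integer in-plane orders of q*, without a ring, would make me check for vertical lamellae.

Finally, I will get cross sections of the candidates, since a hexagonal top view could also be spheres. Only a film with cylinders reaching the substrate goes on to platinum. If none qualifies, I will screen brushes using the blend.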